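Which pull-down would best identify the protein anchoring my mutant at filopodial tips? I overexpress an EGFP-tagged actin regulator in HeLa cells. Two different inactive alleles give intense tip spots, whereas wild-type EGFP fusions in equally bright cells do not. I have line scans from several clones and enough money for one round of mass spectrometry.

First establish that there is an anchor to find. EGFP weakly binds itself, which could trap a locally concentrated mutant while sparing the wild type. Equally bright cells can have unequal tip concentrations, and all your alleles and clones share EGFP.

Remake wild type and mutant with an unrelated monomer such as mScarlet, changing nothing else, and compare them with the originals at similar expression. If the mutant spots persist, pursue partners. If they disappear, suspect a tag artifact and check with a small epitope tag before spending that money.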